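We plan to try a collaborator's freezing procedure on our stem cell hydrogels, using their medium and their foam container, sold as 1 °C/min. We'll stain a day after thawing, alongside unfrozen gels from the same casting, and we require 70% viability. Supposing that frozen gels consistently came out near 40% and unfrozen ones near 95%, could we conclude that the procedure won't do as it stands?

You might fear that casting or staining killed the cells, but healthy unfrozen gels would dispose of that.

You would be judging by an early sign, and those can flatter, because later requirements go untested. Containers sold at that rate can differ threefold in cooling time, and a day-one stain can miss injury, probably from fast cooling, that later brings poor secretion, stalled growth and more death.

To fool you, though, the stain has to award a pass. Yours would already show failure. There may well be hidden injury too, but it couldn't lift 40% to 70%. So yes, report both viabilities and reject the procedure in its present form.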